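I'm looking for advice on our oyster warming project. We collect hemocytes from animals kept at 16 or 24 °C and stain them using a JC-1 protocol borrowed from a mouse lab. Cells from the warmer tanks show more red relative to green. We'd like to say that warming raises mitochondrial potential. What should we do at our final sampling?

Use that sampling to see how a known depolarizer reads. CCCP can paradoxically increase red/green in the alga Prototheca wickerhamii, although that isolated finding predicts nothing about oysters.

Split hemocytes from each temperature between vehicle and several CCCP doses, and stain them identically. After background subtraction, divide each CCCP red/green value by its vehicle counterpart. A clear drop below 1 tentatively supports your reading, which you should verify with another uncoupler-tested probe. Without that drop, say only that warming altered staining, possibly through mitochondrial perturbation, and leave the direction of any potential change open.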